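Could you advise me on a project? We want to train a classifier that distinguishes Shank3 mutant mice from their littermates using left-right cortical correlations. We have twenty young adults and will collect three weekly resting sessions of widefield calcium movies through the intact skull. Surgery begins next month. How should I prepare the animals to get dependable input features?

Most people would start with Metabond or cyanoacrylate, but these self-setting materials often preserve flaws that your classifier could mistake for biology. Each flaw also spoils its opposite pixel's correlation.

Mount your coverslips on NOA61 alone. This optical adhesive stays fluid while you remove bubbles under magnification. Afterward, protect the eyes and harden it with UV. Leave out pretreatments, since urea with detergent generally ends in clouding and EDTA brings no detectable improvement.

Success varies between groups, so follow a few windows for three weeks first, looking for haze and hidden areas.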